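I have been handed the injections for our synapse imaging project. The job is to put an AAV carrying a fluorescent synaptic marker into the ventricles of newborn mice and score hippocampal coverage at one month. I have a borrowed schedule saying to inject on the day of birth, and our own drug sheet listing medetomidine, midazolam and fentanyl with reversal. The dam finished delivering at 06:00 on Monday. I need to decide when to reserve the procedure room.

Coverage scores come only from pups that survive, and with our drugs survival depends on age. Before roughly 48 hours, I should expect them to wake and then die 12-24 hours later. That rules out Monday and Tuesday, however good the spread might be. My window is 48-72 hours, so I will reserve Wednesday at 14:00, when they reach 56 hours. Because that threshold is only loosely established, I will treat a few first and watch them alongside untreated littermates, overnight and for at least 24 hours, before calling the procedure safe.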